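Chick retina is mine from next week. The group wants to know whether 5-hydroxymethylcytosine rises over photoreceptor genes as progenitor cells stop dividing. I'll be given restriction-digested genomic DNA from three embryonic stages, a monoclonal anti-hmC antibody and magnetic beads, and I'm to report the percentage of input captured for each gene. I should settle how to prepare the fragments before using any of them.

I'll denature the fragments completely before the antibody goes in. In a duplex, recognition can hinge on the cytosine across the CpG. One polyclonal binds short hmC/mC and hmC/hmC duplexes but hardly binds hmC/C, a gap that an mC specificity control leaves hidden. Ours may differ, but being monoclonal is no protection, as some bind single-stranded hmC and fail even on hmC/mC duplexes. I want hmC counted at every stage whatever its partner, so each digest gets boiled for ten minutes, chilled in ice water and taken straight into the cold pull-down.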